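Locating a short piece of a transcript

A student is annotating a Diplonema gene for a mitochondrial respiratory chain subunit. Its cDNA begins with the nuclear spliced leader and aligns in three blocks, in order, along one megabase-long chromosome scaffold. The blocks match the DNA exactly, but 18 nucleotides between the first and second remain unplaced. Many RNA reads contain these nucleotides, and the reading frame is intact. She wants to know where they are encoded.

The right search follows from how the RNA was made. An aligner can leave a stretch unplaced because the RNA differs from its template, or because the stretch is too short to seed or score well.

Inside diplonemid mitochondria, the first cause matters. Separately transcribed modules can have dense A-to-I and C-to-U editing at their ends, so one extends the neighbouring matches with those substitutions allowed before proposing another piece.

This transcript, however, bears the spliced leader and comes from a nuclear chromosome. Its protein enters the mitochondrion, but its RNA is translated in the cytosol and never meets the mitochondrial editing machinery. Ordinary spliced alignment therefore applies, and a short exon or misplaced exon boundary is the natural explanation.

Because cis-splicing preserves genomic order, the 18 bases should lie between the first two blocks, on the same strand. She should search that interval for an exact match. With equal base frequencies, the expected number of chance hits in N positions is about N × 0.25^18, which is negligible for an intron. She can then check the splice boundaries against junction reads and annotate the exon as usual.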